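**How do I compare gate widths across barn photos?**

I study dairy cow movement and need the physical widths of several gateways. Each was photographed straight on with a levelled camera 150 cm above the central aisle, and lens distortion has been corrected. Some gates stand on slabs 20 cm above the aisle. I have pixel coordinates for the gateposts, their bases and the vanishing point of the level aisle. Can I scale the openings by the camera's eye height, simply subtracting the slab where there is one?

**Best answer**

Subtract the slab height, just as you propose. Use 150 cm for gates at aisle level and 130 cm for those on slabs. Then calculate:

Gate width = camera height above gate base × w/v.

Here w is the opening's width in pixels, and v is the vertical pixel distance from its base to the vanishing point's row. Both shrink equally with distance, so you don't need to know how far away the gate was.

The subtraction becomes unreliable when it stands in for the eye height a person experiences while judging a picture. Viewers can place their eye level away from the vanishing point, and that level can rise with a depicted floor. In that kind of experiment, you would measure it for each viewer and scene.

Your inputs are pixel coordinates and physical heights, so nobody's impression of eye level enters the calculation. Go ahead with the geometry, measuring between the inner faces of the posts and taking the base where each gate meets its own floor.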